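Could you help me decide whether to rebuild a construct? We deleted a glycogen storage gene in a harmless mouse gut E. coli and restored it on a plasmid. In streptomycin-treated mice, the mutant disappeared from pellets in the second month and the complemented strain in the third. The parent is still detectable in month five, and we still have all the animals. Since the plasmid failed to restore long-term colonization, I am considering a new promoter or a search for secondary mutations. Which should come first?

Culture the intestinal contents of all three groups before you spend anything on either project. So far you know only that rescue of shedding is incomplete. A complemented strain can vanish from pellets for a couple of months yet be about as abundant as its parent inside the gut, so your construct may already restore carriage.

1. Choose one endpoint for all mice, including the negative ones, and collect pellets just beforehand.
2. Empty the proximal small intestine, ileum, cecum and colon into separate preweighed tubes without carryover. Weigh, homogenize and plate dilutions on your fecal selection medium.
3. Verify colonies from mice with negative pellets. If selection relies on the plasmid, use a chromosomal marker to check for its loss.
4. Compare CFU/g and the proportion of positive mice at each site. Judge rescue separately for shedding time, internal load and distribution.

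If the complement restores loads where the mutant is depleted, rebuilding may be unnecessary, although a nonsignificant difference cannot establish equivalence. If it resembles the mutant internally, troubleshooting is justified. Evidence for hidden rescue is slim, so be ready for either outcome.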